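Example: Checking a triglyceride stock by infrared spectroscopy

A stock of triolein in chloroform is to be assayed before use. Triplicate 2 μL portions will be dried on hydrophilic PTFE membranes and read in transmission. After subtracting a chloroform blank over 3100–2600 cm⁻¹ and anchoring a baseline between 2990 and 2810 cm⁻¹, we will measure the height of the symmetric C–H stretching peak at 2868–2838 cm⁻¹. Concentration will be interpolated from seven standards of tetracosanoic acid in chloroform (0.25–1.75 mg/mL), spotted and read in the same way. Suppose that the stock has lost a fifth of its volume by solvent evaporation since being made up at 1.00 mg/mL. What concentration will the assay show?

Let's follow a triolein molecule. In the vial, chloroform leaves while the lipid stays, so the true concentration becomes 1.00 divided by 0.80, or 1.25 mg/mL. On the membrane, the remaining solvent goes quickly and our molecule sits in an oily film. It won't evaporate, and a few minutes in air is too short for appreciable oxidation, so it reaches the beam intact.

Now we ask what the beam sees. The peak near 2850 cm⁻¹ comes mainly from CH₂ groups. Tetracosanoic acid has 22 in a molecular mass of 369, or about 60 mmol per gram. Triolein has 42 in its chains and two in glycerol, in a mass of 885, or about 50 mmol per gram. Its double-bond C–H groups absorb near 3005 cm⁻¹, outside our peak. By counting alone, we get only about 0.8 of the standard's signal per milligram. That is just enough to cancel the 25% rise in concentration.

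Next we follow a molecule of the standard. As its solvent leaves, it packs into a solid with straight, ordered chains, giving a sharp CH₂ band. Triolein, with its cis kinks, stays liquid at room temperature and gives a broader band. Since we measure height, this probably lowers triolein's relative response further, although the amount depends on how the two deposits form. Neither the chloroform blank nor a beautifully straight calibration line would reveal the mismatch.

We should therefore expect a reading of about 1.0 mg/mL or somewhat lower, roughly 0.7 to 1.0, although the stock really contains 1.25 mg/mL. It could look unchanged or even too dilute, and trusting a reading of 1.0 would make us dispense 25% too much. To measure it properly, we should calibrate with freshly weighed triolein, or dry and weigh a sufficiently large aliquot.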